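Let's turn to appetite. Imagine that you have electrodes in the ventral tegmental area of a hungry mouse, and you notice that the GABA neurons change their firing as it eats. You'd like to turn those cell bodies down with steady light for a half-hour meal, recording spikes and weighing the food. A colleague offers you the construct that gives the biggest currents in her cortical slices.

Those currents can't tell you what will last through dinner. Endurance depends on how your cells and their circuit handle prolonged ion pumping. Here the powerful proton pump eArch3.0 can lose its grip within sixty seconds, making the neurons look irrelevant to feeding. So pick the chloride pump eNpHR3.0, which can keep working all half hour at around 10 mW.

The evidence is slim, and not every laboratory agrees. Record through an entire illuminated meal, divide each time bin's firing by that during unlit feeding, and see whether the ratio stays low.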